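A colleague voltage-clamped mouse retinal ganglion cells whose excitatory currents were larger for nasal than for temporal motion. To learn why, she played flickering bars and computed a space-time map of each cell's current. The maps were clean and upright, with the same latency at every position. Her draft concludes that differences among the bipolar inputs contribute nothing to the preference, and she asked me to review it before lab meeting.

The conclusion goes beyond the data. An upright map argues against a kinetic gradient, but inputs with identical kinetics can generate nearly as much selectivity through differences in receptive field size, orientation or surround. Each bar drives many overlapping inputs, hiding those properties even under voltage clamp.

Her main experiment should map individual inputs in space and time. She should image glutamate in terminal-sized regions during noise made of 20 µm bars, first perpendicular to the preferred axis and then at other orientations. For each input, she needs the central time course, the width at half maximum and the surround from the flanks. She should regress these against position along the preferred axis, accounting for cell and animal. Fields that enlarge or turn parallel to the motion toward its exit would be candidate explanations.

These mechanisms rest on modeling, so she should check that the summed fitted inputs predict held-out motion responses, then equalize each property to see how much selectivity disappears. Moving bars will also reveal whether any terminals are already tuned.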